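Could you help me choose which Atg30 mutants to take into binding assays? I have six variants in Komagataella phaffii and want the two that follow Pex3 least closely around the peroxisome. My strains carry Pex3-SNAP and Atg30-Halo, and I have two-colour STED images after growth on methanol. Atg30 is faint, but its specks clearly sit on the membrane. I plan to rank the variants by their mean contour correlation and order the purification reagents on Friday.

Hold the order, because your ranking may simply track abundance. Faint STED specks can locate Atg30, yet their profile is dominated by chance detection, so poorly expressed variants will seem uncoupled.

Rebuild with Pex3-Halo, since Halo generally outlabels SNAP, and image it by STED with silicon rhodamine. Record each Atg30 variant as a GFP fusion in confocal mode. Correlate along the Pex3 outline, then rank with GFP intensity alongside, accepting confocal resolution. The advantage of GFP has not been measured as a bias, so first confirm that your dimmest variant gives reproducible profiles.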